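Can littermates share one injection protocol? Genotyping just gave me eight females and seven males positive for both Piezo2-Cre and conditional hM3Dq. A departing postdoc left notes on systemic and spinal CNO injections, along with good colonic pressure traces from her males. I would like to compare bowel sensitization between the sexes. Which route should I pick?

Neither route is suitable for those females. Systemic doses their brothers tolerate can kill them, and even tiny systemic or spinal doses cause respiratory distress.

Start over with Cre-only Piezo2 mice and target just the colon's afferents by injecting its wall with retrograde AAV encoding Cre-dependent hM3Dq. Adding virus to your double transgenics leaves the danger intact. After two months, record before and after 2 mg/kg intraperitoneal CNO, watch their breathing, and verify expression. Prepare males identically as positive controls, since an unchanged female response may be real.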